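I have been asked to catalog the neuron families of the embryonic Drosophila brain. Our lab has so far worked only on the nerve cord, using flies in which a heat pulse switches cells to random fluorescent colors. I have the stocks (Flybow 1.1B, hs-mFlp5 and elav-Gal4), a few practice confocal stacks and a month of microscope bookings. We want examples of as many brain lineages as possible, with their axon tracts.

The usual plan is one very early shock, so that every neuroblast inherits a color from the neuroectoderm, but in the nerve cord this undersamples late lineages. Switching there appears to happen once a neuroblast delaminates, often after its first division. Brain neuroblasts also emerge over several hours, so I could lose the late ones too.

That timing is inferred and may not carry over to the brain, so I will check it first. I will make two one-hour egg collections at 25°C, shocking one at stages 5–8 (2.5–3.5 hours after laying) and the other at stage 11 (6–7 hours). Each gets a single pulse, initially 28 minutes at 37°C. At stages 16–17, I will tally clones by lineage and cohort. If some lineages turn up mainly after the later shock, I need both cohorts, with early lineages described from the first.

Even early clones may lack their first-born neurons. I will report cell counts as minimums and use DiI on single neuroectodermal cells wherever we need a whole lineage.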